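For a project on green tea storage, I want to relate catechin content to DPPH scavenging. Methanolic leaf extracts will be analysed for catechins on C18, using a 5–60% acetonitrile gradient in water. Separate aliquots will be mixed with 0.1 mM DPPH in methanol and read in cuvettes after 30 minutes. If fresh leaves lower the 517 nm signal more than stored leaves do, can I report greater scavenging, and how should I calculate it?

Compare each blank-corrected reading with a DPPH-only control made in the same solvent and left for the same time. If the fresh leaves give a reproducibly larger drop for the same amount of leaf, you can report greater scavenging.

There is a problem with DPPH and gradients like yours, but it arises when the reaction mixture is injected onto the column. Water-rich, unbuffered eluent on C18 can then convert the radical to DPPH-H, making its peak shrink without any antioxidant. Your DPPH is read in a cuvette, and the aliquots going into the HPLC contain none. Nothing in that instrument can alter your absorbance readings, so the standard assay applies.

1. Extract equal dry masses of fresh and stored leaves in the same way, with independent replicates, and prepare several dilutions of each.
2. Make the DPPH solution that day and protect it from light.
3. Mix a fixed volume of each dilution with a fixed volume of reagent, giving a final 0.1 mM DPPH. Keep the solvent composition the same throughout, since water and pH can affect the signal.
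4. Prepare the control with methanol replacing the extract. For every dilution, also prepare a colour blank with methanol replacing the DPPH solution.
5. Cap the mixtures and leave each in the dark for 30 minutes. Zero the spectrophotometer on methanol and read at 517 nm.
6. Calculate percent scavenging as 100 × [1 − (sample absorbance − colour blank absorbance)/control absorbance].
7. Compare the teas at a dilution where neither exhausts the reagent, or interpolate the concentration giving 50% scavenging.

Keep your 0.1 mM reagent, run the catechin analysis separately as intended, and plot scavenging against catechin content.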